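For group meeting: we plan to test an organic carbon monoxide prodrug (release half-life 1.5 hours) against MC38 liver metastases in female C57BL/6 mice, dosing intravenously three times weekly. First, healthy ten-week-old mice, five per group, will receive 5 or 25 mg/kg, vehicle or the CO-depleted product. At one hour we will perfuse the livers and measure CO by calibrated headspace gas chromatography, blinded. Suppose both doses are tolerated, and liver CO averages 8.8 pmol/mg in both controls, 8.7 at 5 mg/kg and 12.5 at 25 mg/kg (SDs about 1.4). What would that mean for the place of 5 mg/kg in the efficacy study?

At face value, 8.7 against 8.8 would suggest that 5 mg/kg delivers nothing, so we should work out what a functioning low dose would look like. The high dose adds 3.7 pmol/mg. If exposure scales proportionally, a fifth of that dose adds about 0.7. With five mice per group and SDs of 1.4, the standard error of a difference is about 0.9, giving an uncertainty of roughly two units either way. Our result would fit both no increase and exactly the expected increase.

Could the high-dose signal itself be misleading? The CO-depleted product matches vehicle, which argues against the scaffold inducing endogenous CO production. Intact prodrug remaining in the liver could release CO in the headspace vial, something neither control can do. That might inflate the 12.5, but it would make the true low-dose increment still harder to detect, so it gives us no grounds to discard that arm.

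Timing and perfusion also limit the reading. At one hour only about 37% of the prodrug has released its CO, and much of that will bind haemoglobin, which we wash out. We are measuring what stays in the liver at one moment, on top of a substantial endogenous pool. A small, repeated exposure could affect signalling without visibly raising that total.

Finally, these are healthy livers after one injection, whereas the efficacy study involves repeated dosing of metastases with their own blood supply and immune cells. We have no established bulk liver concentration that predicts tumour control. Enlarging the pilot to resolve 0.7 units would take around sixty mice per group and still would not tell us whether that amount works.

We would keep 5 mg/kg in the efficacy study alongside 25 mg/kg and both controls, describing it as tolerated, with any rise in liver CO below this pilot's resolution. It may yet prove ineffective, but we are confident these numbers could not show that, and tumour burden is the measurement that will decide.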